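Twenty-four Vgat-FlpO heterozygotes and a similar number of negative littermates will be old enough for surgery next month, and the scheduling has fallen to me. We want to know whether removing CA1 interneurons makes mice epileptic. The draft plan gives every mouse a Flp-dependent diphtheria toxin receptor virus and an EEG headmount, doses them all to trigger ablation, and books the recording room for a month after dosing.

Before I book anything, I notice that every ablated mouse would be a carrier and every control a noncarrier. Yet carriers can have spontaneous seizures after surgery alone. I should allow for half or more doing so, although that figure is poorly established and our colony may differ.

So I will randomize the heterozygotes among three identically operated groups: receptor plus toxin, receptor plus saline, and reporter plus toxin. The negatives will be reported separately.

The booking also has to move. A month after dosing, ablated carriers may look much like unablated ones, whereas the first week can bring severe clusters. With surgery on day 0, I need continuous video-EEG from day 14, dosing no earlier than day 21, and recording for at least 28 days beyond that.

Simply counting mice that seize will tell me little if many already do. My weekly estimate will be the ablated group's mean rise in daily seizures over baseline, minus the corresponding rise in control carriers. I will also watch for drift in the controls. If seizures precede dosing, the most I can write is that ablation aggravated epilepsy.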